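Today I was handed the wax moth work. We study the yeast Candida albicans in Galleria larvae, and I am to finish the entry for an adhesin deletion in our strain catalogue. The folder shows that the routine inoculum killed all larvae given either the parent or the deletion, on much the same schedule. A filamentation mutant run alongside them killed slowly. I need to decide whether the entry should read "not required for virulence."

I notice that the parent left no survivors, so this inoculum may swamp a small defect. The filamentation mutant only tells me that I can catch a big one. I will step the parent down threefold at a time until it kills roughly 90–95%, then compare strains there and one step higher, checking doses on plates and watching longer for late deaths. That target comes from limited work with bacteria in flies, so I must find my own cell numbers. Meanwhile, I will enter "no difference detected at a fully lethal dose."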